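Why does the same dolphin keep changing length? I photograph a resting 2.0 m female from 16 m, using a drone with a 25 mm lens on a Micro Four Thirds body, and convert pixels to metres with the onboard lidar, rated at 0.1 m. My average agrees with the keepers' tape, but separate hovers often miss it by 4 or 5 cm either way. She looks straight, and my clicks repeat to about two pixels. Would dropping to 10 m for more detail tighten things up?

Descending will probably make it worse. Two pixels cover only about half a centimetre at your height, so detail cannot explain the scatter. A height error of 0.35 m can, because 0.35/16 of her length is about 4 cm. Over water, tilt and faulty readings can push a lidar that far beyond its rating.

Try 40–50 m where allowed. Your average should barely move, while the spread should shrink by around half or more. Treat that as a lightly tested rule of thumb, and verify it against her taped length.

Take separate hovers at several heights H with a calibrated lens. Clean spikes from the log and correct tilt if the lidar is rigidly mounted. Then fit the standard deviation of relative error to CV² = (s/H)² + (kpH/(fL))² + c². The unknowns are effective height error s and height-independent variation c. Your click error is k, while p, f and L are pixel pitch, focal length and body length in metres.

The best height is √(Lfs/(kp)). With 4.5 µm pixels and s = 0.35 m, that is 44 m. Recheck bias, spread and landmarks there another day.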